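Dear student,

A measurement that responds to two influences can mislead us when our groups differ in both.

Think of children solving sums and later recalling the answers. Delay hurts recall, but so does having worked through a long sum, possibly because its subtotals interfere. With a fixed assortment of sums, the longest delays tend to fall on the easy answers, and waiting can even appear to improve memory.

An advantage that came with the items is credited to the condition. Now to your proposal.

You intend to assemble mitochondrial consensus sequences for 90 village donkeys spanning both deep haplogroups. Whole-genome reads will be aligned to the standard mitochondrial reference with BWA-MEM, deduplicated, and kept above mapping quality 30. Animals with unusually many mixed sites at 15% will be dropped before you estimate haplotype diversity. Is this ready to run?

You apply one test of cleanliness to groups that resemble its standard unequally, so the test may grade resemblance as well. Your mixed-site count is the recall score, and ancestry is the length of the sum. Donkeys from the non-reference haplogroup acquire extra mixed calls even under your filters, although the mechanism is unsettled. You would preferentially discard them and distort your diversity estimate.

Make one change first, because mapping across deep lineages exaggerates heteroplasmy. Let the initial alignment serve only to assign haplogroups. Remap each donkey to a complete sequence near its own haplogroup's root, and recount. Only then exclude animals above the upper quartile plus 1.5 interquartile ranges, setting separate limits if the haplogroups' distributions still disagree.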